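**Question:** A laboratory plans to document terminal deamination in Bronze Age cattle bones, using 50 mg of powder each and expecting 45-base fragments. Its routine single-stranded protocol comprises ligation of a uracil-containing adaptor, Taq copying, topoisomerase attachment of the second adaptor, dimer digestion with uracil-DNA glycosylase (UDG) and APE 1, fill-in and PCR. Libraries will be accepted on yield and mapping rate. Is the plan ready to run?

**Model answer:** One step destroys a by-product by attacking something that the sample also contains. Treatments with such overlapping reach remove real components, which are then underestimated. In cyanobacterial membranes, for instance, EDTA intended to release part of ATP synthase also releases light-harvesting antennae, concealing much of the expected gain in activity when the light is dim.

Here UDG is aimed at dimers but also excises the cattle DNA's deaminated cytosines. The laboratory would report too little damage and might question authentic material.

The plan therefore needs changing. Even after copying, digestion can remove essentially all the 3′ C-to-T rise. The 5′ rise persists for unknown reasons, and both acceptance measures look normal. The adaptor's uracil should be replaced with a dSpacer, a stable abasic analogue, and both enzymes omitted. This preserves damage at both ends and still limits dimers, though less well at very low input. The laboratory should run a blank and an input dilution series, amplify with a uracil-tolerant polymerase, and inspect each end by shallow sequencing.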